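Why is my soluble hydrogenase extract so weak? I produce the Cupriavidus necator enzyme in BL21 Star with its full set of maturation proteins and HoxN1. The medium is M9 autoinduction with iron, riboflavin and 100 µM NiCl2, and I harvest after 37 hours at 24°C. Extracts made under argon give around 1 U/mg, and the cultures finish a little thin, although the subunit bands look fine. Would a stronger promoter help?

Try less nickel before recloning. With HoxN1 present, 25–100 µM can substantially depress this enzyme's activity and impair growth. Toxicity is plausible but unproven, and a stronger promoter would leave the dose problem untouched. With HypA and HypB, 1 µM is normally enough in your medium, even without the permease. Heavy supplementation partly rescues strains lacking those insertion proteins, but it cannot mimic the two- to threefold benefit of HoxN1.

Do verify this, because experience differs among labs. The regulatory hydrogenase under IPTG induction can respond all the way to 100 µM even with a transporter, and nobody knows why.

Run triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM, harvest together and note the final densities. Keep the argon, include 50 mM succinate during lysis, and prime the H2-dependent NAD+ assay with 5 µM NADH. Specific activity equals (ΔA340/min × mL assayed)/(6.22 × cm path × mg protein). Use the lowest concentration that reaches the peak. If that peak is well below 4–7 U/mg, examine harvest time, induction and lysis next.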